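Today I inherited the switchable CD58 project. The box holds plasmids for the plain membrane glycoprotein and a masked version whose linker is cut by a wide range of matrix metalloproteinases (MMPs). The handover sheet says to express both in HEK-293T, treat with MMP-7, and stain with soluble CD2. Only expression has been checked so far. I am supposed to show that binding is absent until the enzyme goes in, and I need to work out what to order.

HEK-293T makes MMP-2, -11, -15, -16 and -17, and can switch on a construct like mine almost completely by itself. A good mask could therefore look useless. My first instinct is marimastat, but I should expect residual binding with it, and my job is to show none.

The main thing to order, then, is a line with all five genes disrupted. Failing that, I need Cas9, three guides per gene, and several weeks for electroporation, single-cell sorting and sequencing of every locus. I'll make sure it produces plain CD58 normally.

I also want a length-matched 3C protease linker as a control. If that version binds untreated, the mask itself is at fault.

I'll transfect at about 70% confluence, change to Opti-MEM a day later, and harvest at 48 hours. With staining normalized to expression, my leak is (undigested − mock)/(unmasked − mock). It should sit at the 3C level, and MMP-7 should bring binding back.

The evidence is modest and not every lab sees this, so I'll test our parental stock before committing to editing.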